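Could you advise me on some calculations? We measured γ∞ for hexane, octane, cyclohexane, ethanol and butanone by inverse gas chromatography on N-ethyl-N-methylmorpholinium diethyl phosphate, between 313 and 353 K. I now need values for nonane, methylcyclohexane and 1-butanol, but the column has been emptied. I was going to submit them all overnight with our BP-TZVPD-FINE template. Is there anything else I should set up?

Yes, add BP-SVP-AM1 and BP-TZVP, generating solutes and ions at each matching level. FINE is usually best for alcohols, ketones and ethers, but it could put nonane about ten times too high. For your hydrocarbons, I expect the cheapest option, BP-SVP-AM1, to win despite underestimating them, with BP-TZVP falling further short.

Other groups' experience is mixed, so test this on your five measured solutes first. If the ions are separate components, halve γ∞ unless the software already has. Then give each family whichever level has the smallest root mean square of ln(predicted/measured).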